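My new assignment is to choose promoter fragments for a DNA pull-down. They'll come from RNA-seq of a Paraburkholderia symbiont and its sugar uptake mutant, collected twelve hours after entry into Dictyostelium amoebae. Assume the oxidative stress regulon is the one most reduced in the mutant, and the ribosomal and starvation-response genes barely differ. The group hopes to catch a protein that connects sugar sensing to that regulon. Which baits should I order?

Ordering baits assumes there is a specific connection to find. Yet a regulon that wild type turns on inside amoebae would also look low if the mutant had stopped turning genes on altogether. That can happen to an uptake mutant in macrophages, which is reason enough to check in amoebae. Unchanged ribosomal and starvation transcripts wouldn't exclude it.

So my first construct is a chemically inducible fluorescent reporter, with an inducer unrelated to sugar uptake or oxidative stress. Once it works in cultures of both strains, I'll load amoebae and start induction at one hour in some wells and twelve hours in others, each with a vehicle control. I'll stain every bacterium and score the share that fluoresces, always beside wild type from the same hour.

No signal from wild type, or none ever from the mutant, means the test needs repair. An early response that disappears only in the mutant means a general defect, and I'll recommend shelving the pull-down. I'll order the oxidative stress promoters once both strains respond at twelve hours.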